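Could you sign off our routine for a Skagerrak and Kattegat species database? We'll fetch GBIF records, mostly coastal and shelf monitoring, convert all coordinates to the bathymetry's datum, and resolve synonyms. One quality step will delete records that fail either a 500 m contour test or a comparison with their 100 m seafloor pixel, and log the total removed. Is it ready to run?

A datum mismatch would be my usual worry, but your conversion covers it. I would hold off because you have merged a test that valid data rarely fail with one that valid data can barely pass. When correct values lie on a test's limit, everyday imprecision generates failures, and these can swamp the real blunders in a combined total.

The contour is your forgiving test. The pixel is the tight one, since a bottom sample probably needs only a slight position or sounding error to fall beneath it. You could lose much of your seabed monitoring, while the log implied that it was all faulty.

Pixel deletion can take around half of the records with depths, mostly over the shelf, against a few per thousand for the contour. This varies between labs, so check both rates on a random sample.

Then divide the step in two, each with its own log entry. Let the contour test exclude records. Have the pixel test merely flag those deeper than the seabed by more than their reported depth accuracy, and inspect them by source and station. With those changes, it can run.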